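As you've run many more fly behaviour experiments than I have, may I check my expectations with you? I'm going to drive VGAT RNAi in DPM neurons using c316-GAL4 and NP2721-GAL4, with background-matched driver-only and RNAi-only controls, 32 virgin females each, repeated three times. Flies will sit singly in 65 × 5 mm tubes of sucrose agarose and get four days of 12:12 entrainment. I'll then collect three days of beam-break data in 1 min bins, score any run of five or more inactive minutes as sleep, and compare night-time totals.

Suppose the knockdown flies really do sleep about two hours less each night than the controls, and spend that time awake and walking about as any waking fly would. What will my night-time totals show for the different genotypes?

The monitor records crossings of one beam, so the first concern is whether activity could be mistaken for a change in sleep. Faster walking can shorten apparent sleep by turning long gaps between crossings into short ones. Here, however, the sleep loss is real by assumption and the waking behaviour is ordinary. A walking fly in a 65 mm tube normally crosses the beam well within five minutes, so the extra waking will register. Counts per waking minute should be similar across genotypes, which will help rule out hyperactivity.

The converse error arises when a fly feeds or grooms at one end and is scored as asleep. This inflates sleep somewhat in every group, but it could erase the difference only if nearly all the extra waking were spent away from the beam, contrary to the behaviour described.

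The materials add little concern. Sucrose agarose lacks protein, but it sustains adults for this week-long run and is shared by all genotypes. Virgins produce no larvae to churn the food or trip the beam, and the infrared light is effectively invisible to them. Drying food would have to affect the knockdowns selectively to create a two-hour difference.

The totals should therefore show both the c316 and NP2721 knockdowns sleeping about two hours less per night than their driver-only and RNAi-only controls, with the controls close to one another. For illustration, if controls score about 600 of the 720 dark minutes, knockdowns should score about 480, perhaps slightly more because of unrecorded pauses.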